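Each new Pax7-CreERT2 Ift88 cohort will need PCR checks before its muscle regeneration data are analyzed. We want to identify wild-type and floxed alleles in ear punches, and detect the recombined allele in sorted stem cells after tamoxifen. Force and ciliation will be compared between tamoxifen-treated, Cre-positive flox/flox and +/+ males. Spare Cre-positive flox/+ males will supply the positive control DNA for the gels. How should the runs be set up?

Most people would reach for heterozygote DNA as the positive control, and here that is the right choice. Induced flox/+ mice cause trouble when they stand in for normal animals: in young males their stem cell ciliation and early force recovery are intermediate, which reduces the apparent knockout effect. These samples only show that the PCR detects each allele, and the biological comparison already uses +/+ mice.

1. Prepare ear DNA from a flox/+ mouse before tamoxifen. It carries wild-type and floxed alleles in equal amounts, so it tests whether both amplify in one tube.
2. Prepare DNA from sorted muscle stem cells of a tamoxifen-treated, Cre-positive flox/+ mouse. This supplies the recombined allele alongside the wild-type one. Sorting matters because stem cells contribute little of the DNA in whole muscle.
3. Store both preparations in small aliquots, away from PCR products, to limit contamination.
4. Run the ear control with every genotyping batch, using a similar DNA input to the unknowns. Both bands must appear, because a missed allele would make heterozygotes look homozygous.
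5. Run the sorted-cell control with every recombination assay. Its recombined band shows that the reaction can detect excision.
6. Include a water blank and +/+ DNA. The blank reveals contamination, and the +/+ lane should show neither a floxed nor a recombined product.
7. Repeat any run in which a control fails, since its other lanes cannot be trusted.
8. Record the alleles detected for each mouse. An endpoint band shows that recombination occurred without measuring how complete it was.

Reduced ciliation in the donor has no bearing on any of these readings. Use the flox/+ DNA as planned, and accept the calls whenever the control lanes are correct.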